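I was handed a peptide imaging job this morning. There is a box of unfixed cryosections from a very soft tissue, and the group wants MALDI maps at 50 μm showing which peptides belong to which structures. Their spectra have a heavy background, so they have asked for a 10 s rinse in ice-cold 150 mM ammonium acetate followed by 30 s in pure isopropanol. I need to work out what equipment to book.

The step that worries me is getting the isopropanol out. I would normally reach for nitrogen, but tissue this weak could crack badly enough to spoil even a 50 μm map. Would the desiccator be kinder? Probably not, since capillary pressure, about twice the surface tension divided by pore radius, persists however slowly the liquid leaves.

I should book the microscopy facility's critical point dryer, because supercritical CO₂ leaves without a meniscus. Above all, I must rinse beside the machine and submerge each section in isopropanol in its chamber before any part dries.

I will admit liquid CO₂ gently, purge for at least 4 min, and spend 4 min above 31 °C and 1200 psi. Then I will ease down to 550 psi with the heat on, vent, and coat with matrix.

I have only qualitative support from one species, so I want neighboring sections dried each way, with photographs before and after. I will also check peptide strength and leakage beyond the tissue edge. If nitrogen leaves this tissue intact, I can cancel later bookings.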